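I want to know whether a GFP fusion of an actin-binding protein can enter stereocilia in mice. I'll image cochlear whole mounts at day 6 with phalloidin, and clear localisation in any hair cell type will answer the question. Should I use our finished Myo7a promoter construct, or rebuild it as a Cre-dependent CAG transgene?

**Best answer**

You are using one driver for a mixed population, and incomplete reach misleads whenever missed cells are counted as reached. With several co-transfected plasmids, for instance, treating every marked cell as expressing the whole set understates output per complete cell.

Your promoter will indeed miss cells. Following only the canonical isoform, it is strong in inner hair cells, weak in apical outer cells and essentially off in basal ones, which apparently use another start site. A study of all outer hair cells would need a replacement.

But any hair cell type will do for you, and dark cells can't undo localisation seen in bright ones. Use the finished construct, and compare GFP with phalloidin in the expressing cells.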